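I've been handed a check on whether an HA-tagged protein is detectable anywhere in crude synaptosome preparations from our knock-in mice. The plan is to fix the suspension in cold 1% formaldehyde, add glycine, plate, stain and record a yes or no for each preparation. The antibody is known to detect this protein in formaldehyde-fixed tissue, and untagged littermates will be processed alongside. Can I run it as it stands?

Nonspecific staining is the obvious worry, but the untagged littermates will show me that background.

What catches my eye is crosslinking a suspension, since preservation can leave material arranged as it never was in life. Resin processing does so to muscle, whose filaments end up closer together when measured by X-rays. And formaldehyde does clump suspended synaptosomes, even cold and quenched. If I wanted sizes or colocalization, I'd use the crosslinker EGS, charged glass and an aggregate control.

For clumping to mislead me, though, my answer would have to depend on which particle carries the signal, or how big it is. I'm only asking whether the preparation contains the tag. Sticking particles together neither creates the tag nor removes it, and a positive clump is still a yes. I'll run the formaldehyde protocol unchanged.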